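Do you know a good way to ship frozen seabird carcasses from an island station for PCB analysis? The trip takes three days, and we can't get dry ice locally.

Hard-frozen carcasses in a good cooler with plenty of ice packs should manage three days. PCBs are very stable, so partial thawing won't spoil the analysis. Leakage, decay and contamination matter more.

- Weigh each bird, wrap it in solvent-rinsed or baked foil and double-bag it, with a pencil label between the bags.
- Freeze the birds and packs at −20 °C or colder for at least 48 hours, longer for large birds, and pre-chill the box.
- Use a cooler with walls at least 5 cm thick and roughly as much coolant as bird by weight. Packs rated for about −20 °C are best if your freezer can freeze them solid. Bottles of frozen water will do, though the birds may soften.
- Add an absorbent liner, pack coolant on every side, fill the gaps and tape the lid. Include a temperature logger.

Ship early in the week, and ask whether the boat or a transit stop has freezer space. A four-day trial with water bottles will show whether you have margin for delays. If it fails, use a portable freezer, or dissect on site and send liver, muscle and fat in clean glass jars.

Sort out wildlife and import permits first, including any avian influenza restrictions and carrier packaging rules, since paperwork can hold a box for days.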